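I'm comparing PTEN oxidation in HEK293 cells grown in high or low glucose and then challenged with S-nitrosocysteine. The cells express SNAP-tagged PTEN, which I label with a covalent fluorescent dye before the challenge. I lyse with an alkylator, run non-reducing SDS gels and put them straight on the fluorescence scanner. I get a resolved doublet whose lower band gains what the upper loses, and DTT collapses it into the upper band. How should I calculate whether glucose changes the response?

Use the ordinary two-band fraction. The time to distrust it is when PTEN from S-nitrosocysteine-treated cells is detected with an antibody that misses an oxidized form, so that signal leaves the reduced band and turns up nowhere else. Your signal comes from a dye attached before treatment and read directly in the gel. There is no epitope to mask, and the matching gain and loss in your doublet fit equal detection of both forms.

Here is how I would proceed.

1. Scan at a setting that leaves the brightest band unsaturated, and work from the original image files.
2. Draw a profile down each lane, subtract the baseline and integrate the two peaks. Use your DTT sample to identify the reduced position, and apply the same boundary between peaks throughout.
3. Compute **100 × oxidized/(oxidized + reduced)**, taking the lower peak as oxidized. Differences in loading, expression and labeling efficiency scale both peaks together, so they cancel.
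4. Calculate this for unchallenged cells in both media as well. Glucose might shift the starting level, and you will want to distinguish that from a change in the response.
5. Repeat with independent cultures, running the high- and low-glucose samples side by side. Use the same fresh S-nitrosocysteine preparation for both, because it decomposes on standing.
6. Plot the basal and challenged percentages for each medium. Then compare the treatment-induced increases, keeping samples from the same experiment paired, and report the difference with a confidence interval.

In the legend, describe the result as the percentage of tagged PTEN in the faster-migrating, DTT-reversible form. Modifications that do not move the protein will stay in the upper band, and the tagged protein may not respond exactly as endogenous PTEN does.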